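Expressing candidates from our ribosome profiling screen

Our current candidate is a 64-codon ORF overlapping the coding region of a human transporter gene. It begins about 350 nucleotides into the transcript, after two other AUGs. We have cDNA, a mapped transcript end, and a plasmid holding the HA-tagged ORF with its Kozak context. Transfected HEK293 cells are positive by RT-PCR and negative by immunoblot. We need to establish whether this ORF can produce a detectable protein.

The protein obtained from an internal ORF can depend on native sequence hundreds of nucleotides before its start. Trimming that sequence can let ribosomes bypass the start, costing more than the removal of competing AUGs gains.

1. Keep the short plasmid and build two more, one with the entire native leader and one with that leader's two AUGs mutated. Use the intact leader for regulatory questions. Try the mutated leader for yield, because it retains the helpful sequence while removing competition.

2. Blot all three and measure their mRNA in cells, using the delivery route planned for later work. A long leader can help markedly from a plasmid, help less on transfected mRNA, and hinder in a lysate. Use cell-free product only to mark size, since a construct that fails in cells may translate there.

3. Tag the product of a downstream, out-of-frame AUG to catch ribosomes that pass the start. Suspect bypass when this product rises and the microprotein falls at comparable mRNA levels. Match all 3′ sequences, because the tagged extension can itself change expression.

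4. Check whether expression survives the loss of the upstream AUGs. If so, reinitiation is unnecessary, although the endogenous transcript may still use it.

5. Substitute an unrelated, AUG-free leader of equal length and GC content to distinguish sequence from spacing. Read both products, because reduced bypass need not restore yield. Then make successive 5′ deletions of the native leader to see whether its contribution is localized or spread out.

6. Mutate the candidate's start codon, because loss of the band confirms its identity.

Do not record a candidate as unstable or untranslated before testing its leader. Support for this effect is limited and its mechanism is unresolved, so assume no particular fold gain. Plenty of small ORFs express alone, and step 2 shows whether yours benefits.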